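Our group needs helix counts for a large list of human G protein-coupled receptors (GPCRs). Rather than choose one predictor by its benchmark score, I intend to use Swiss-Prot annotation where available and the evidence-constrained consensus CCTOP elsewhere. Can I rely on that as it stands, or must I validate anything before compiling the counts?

Yes, you can use those sources without first running a predictor comparison. Expect seven helices for roughly 90% of human GPCRs from either. Your approach avoids a real problem, since certain tools with strong general scores reach only about 50% on one such set in at least one workflow.

Individual entries still deserve a look. Inspect counts other than seven, and don't present a count of seven as proof of the full topology. Mark CCTOP reliability scores under about 85% as less certain. Quite a few will fall there, and how well that line separates good from bad within a family has yet to be shown.

The larger check becomes necessary if you switch to a lone predictor, because one lab's results may not hold in another. You would then run HMMTOP, TMHMM and one or two alternatives yourself on about 50 well-characterized, full-length receptors across the main subfamilies, requiring around 90% correct and no weak group.

Compile the counts as planned, with an extra column for entries needing inspection.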